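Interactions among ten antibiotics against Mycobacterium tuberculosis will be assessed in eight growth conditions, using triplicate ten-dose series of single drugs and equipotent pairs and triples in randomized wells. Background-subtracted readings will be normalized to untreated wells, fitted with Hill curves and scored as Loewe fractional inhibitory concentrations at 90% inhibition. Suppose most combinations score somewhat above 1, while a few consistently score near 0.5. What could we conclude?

A Loewe fractional inhibitory concentration compares the dose of a mixture needed for an effect with the dose expected if its components behaved as dilutions of one another. A score of 0.5 therefore means that 90% inhibition takes half the expected dose, while a score above 1 means that it takes more.

One concern is the reference model. Bliss independence multiplies the fractions of growth remaining and can classify the same data differently, especially when curves are steep. That would matter for a claim about mechanistic independence. The question here is dose sparing, however, for which Loewe is appropriate, and a different Bliss score would not undo a measured twofold saving.

Another is whether triples score differently simply because they contain more drugs. Under additivity, three drugs each contribute a third of an effective dose and two each contribute half, so both sum to 1. There is no built-in penalty. Errors in single-drug potency could plausibly move scores by a few tens of percent, enough to blur values just above 1, but are unlikely to produce a consistent halving confined to a few combinations.

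The reasonable conclusion is that most combinations are near additive to mildly antagonistic, while a few are synergistic by the Loewe criterion, at the tested ratios and in the conditions where the score holds. Those few merit follow-up, with any synergistic triple compared against its pairs to see whether one pair explains it. The scores describe growth inhibition in vitro, so mild antagonism does not rule out an effective regimen, and synergy alone does not establish better killing or cure.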